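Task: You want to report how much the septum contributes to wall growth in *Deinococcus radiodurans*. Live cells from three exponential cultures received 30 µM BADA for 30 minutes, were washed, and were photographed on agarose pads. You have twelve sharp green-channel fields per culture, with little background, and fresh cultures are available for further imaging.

The usual approach reads green intensity as growth, but this pulse leaves *D. radiodurans* septa essentially unlabeled even while they grow. Repeat with 15 µM Nile Red during the final 15 minutes to reveal them. Confirm that they are red-only, since evidence for this pattern is thin. Image after washing and one doubling later, matching division stages. Compare one starting cell's green wall and red-only septum with the corresponding lengths around a daughter pair's outside, excluding the new septum. Provided BADA stays in place, added red-only length measures the septum-derived contribution.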